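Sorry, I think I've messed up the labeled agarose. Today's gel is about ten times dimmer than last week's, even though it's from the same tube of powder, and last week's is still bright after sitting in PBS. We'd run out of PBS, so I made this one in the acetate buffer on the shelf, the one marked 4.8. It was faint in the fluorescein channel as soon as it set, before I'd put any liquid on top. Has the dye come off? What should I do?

The dye almost certainly hasn't come off, and your powder should be fine. Fluorescein is strongly pH dependent, with a pKa around 6.4, so a roughly tenfold drop at pH 4.8 is what you'd expect. The gel was also faint before you added any liquid, so the dye had nowhere to go. The dimming is reversible, and you can probably rescue this gel.

- Soak it in at least 20 volumes of buffer at pH 7.4 to 8, protected from light and gently rocking. If there's still no PBS, 50 mM HEPES or Tris will do. Add 150 mM NaCl if you need roughly the same salt level.
- Change the buffer two or three times, about every 30 minutes. A gel 1 mm thick should recover within an hour or so, brightening from the edges inward. One that is 5 mm thick is best left overnight.
- Check that the last wash has stayed at the buffer's original pH, then image beside last week's gel with the same settings, ideally at the same thickness.

For a quick confirmation, put a thin offcut in the new buffer and another in acetate. The first should brighten within minutes. If it doesn't, measure the liquid's pH, since leftover acetate can overwhelm a small volume. Only if it stays dim above pH 7 would I check how much powder went in and whether it fully dissolved.

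I'd recast if the gel contained cells or pH-sensitive protein, or if you need reliable stiffness or pore size. Heating agarose in acid can shorten the chains and weaken the gel, and soaking won't reverse that. Otherwise, use it once the brightness returns.

If you ever need to work at pH 4.8, agarose labeled with Alexa Fluor 488 or a rhodamine will stay bright there. And next time the PBS runs out, you can cast a cell-free gel in plain water and equilibrate it in buffer afterward.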